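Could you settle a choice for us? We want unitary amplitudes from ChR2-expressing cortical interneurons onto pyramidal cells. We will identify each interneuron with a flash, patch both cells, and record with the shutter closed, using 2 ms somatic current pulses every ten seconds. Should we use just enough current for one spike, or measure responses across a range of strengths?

Just-sufficient stimulation of a ChR2 cell does recall a problem. When a terminal itself is dimly lit, successes can be late and miniature-sized, probably because slow depolarization admits less calcium. Labs disagree about this, so anyone lighting terminals should check each recruitment curve and measure on its plateau.

That effect needs photocurrent to be driving the terminal, and your shutter is closed. Your pulse starts a regenerative spike near the soma, which reaches the terminals fully formed. Extra current won't make it more complete.

Take your first option. Set the pulse to give one spike reliably, align sweeps to that spike, and average the postsynaptic currents as usual.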